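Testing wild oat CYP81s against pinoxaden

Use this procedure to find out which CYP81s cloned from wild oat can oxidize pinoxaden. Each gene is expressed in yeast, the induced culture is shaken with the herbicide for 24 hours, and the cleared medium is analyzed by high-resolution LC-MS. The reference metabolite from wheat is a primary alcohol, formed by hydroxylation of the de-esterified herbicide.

1. Extract the carboxylic acid, [M+H]+ 347.160. Active day-long cultures yield it without detectable alcohol, so alcohol-only searches miss them. The alcohol may be oxidized onward, or it may elude the analysis.
2. Also extract 333.181 (alcohol) and 331.165 (aldehyde), and add a 3-hour sample, to learn what our strain makes.
3. Run empty-vector controls and confirm the acid by fragmentation, to exclude background.
4. Repeat negatives in microsomes, seeking both alcohol and acid, because each assay misses some activities.
5. Score every clone giving confirmed, P450-dependent acid as active.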